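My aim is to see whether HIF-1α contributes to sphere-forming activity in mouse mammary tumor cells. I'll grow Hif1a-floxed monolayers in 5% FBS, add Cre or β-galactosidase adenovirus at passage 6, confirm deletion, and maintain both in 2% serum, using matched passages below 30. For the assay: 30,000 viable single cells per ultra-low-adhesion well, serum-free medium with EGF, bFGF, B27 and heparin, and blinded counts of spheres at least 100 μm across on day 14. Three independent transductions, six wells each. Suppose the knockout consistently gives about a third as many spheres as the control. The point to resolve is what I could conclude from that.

A sphere assay counts structures that arise when cells survive without attachment and grow in defined medium. Reaching 100 μm by day 14 requires both survival and sustained proliferation, and at 30,000 cells per well some spheres can also begin as aggregates. The count therefore measures the overall sphere-forming activity of the population.

Could the handling explain the difference? Both groups come from the same cells, receive adenovirus, and are matched for serum, passage and viable input, with deletion confirmed and counting blinded. A consistent threefold gap across three independent transductions is hard to attribute to plating or scoring variation. I'll use the transductions as the replicates, averaging the six wells in each.

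I could conclude that HIF-1α contributes substantially to sphere-forming activity in these cells under these conditions, with its loss reducing sphere yield by about two thirds. Some spheres still form in the knockout cultures. That answers my question, while a further claim about tumor-initiating cell frequency would need limiting-dilution transplants.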